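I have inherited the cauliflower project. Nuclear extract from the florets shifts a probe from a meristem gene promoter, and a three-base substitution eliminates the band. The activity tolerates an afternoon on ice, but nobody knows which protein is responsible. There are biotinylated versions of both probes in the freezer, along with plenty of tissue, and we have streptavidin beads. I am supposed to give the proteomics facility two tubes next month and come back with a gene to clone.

What matters most is that each half of my extract meets both kinds of beads, in opposite orders. The experimental half goes over mutant beads, and its supernatant goes onto fresh wild-type beads. The control goes over wild-type beads, and its supernatant goes onto fresh mutant beads. That strips sticky proteins from both and takes the factor out of the control. With just one incubation, I could get a huge list with my protein on both sides of it.

At the bench, I will work in this order.

1. I will extract the most active tissue and prefractionate it, because excess nonspecific binders can block capture.
2. I will bring the active pool to gel-shift salt and titrate poly(dI-dC) around 15 µg/mL, using less for purer material.
3. I will prepare two portions of each bead type with matched DNA loading and halve the pool.
4. I will run the first binding for about an hour in the cold, save both supernatants and assay them. The shift should survive mutant beads and mostly disappear after wild-type beads. Poor depletion means adding beads or repeating this round for both halves.
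5. I will incubate each supernatant with its fresh, opposite beads, wash those beads identically, and elute in salt steps, reaching 1 M KCl if necessary.
6. I will submit the active wild-type fraction and the corresponding mutant fraction, which should be inactive.

Background will persist, so I will rank by spectral counts and distinct peptides. Then I will translate the leaders in vitro and test them singly and mixed, since subunits may do nothing alone. I want the native mobility and competition pattern, plus an antibody supershift of the cauliflower complex.

Support for this scheme is thin and comes from flies, so my gel checks must decide whether it works here. If mutant beads remove much activity, or two incubations destroy it, I need another approach.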